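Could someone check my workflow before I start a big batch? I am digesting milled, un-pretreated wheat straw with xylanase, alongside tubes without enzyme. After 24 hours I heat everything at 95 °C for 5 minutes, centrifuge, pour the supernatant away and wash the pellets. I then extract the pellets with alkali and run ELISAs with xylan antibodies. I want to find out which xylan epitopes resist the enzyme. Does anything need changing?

Your readings will come from polymers that stay in the wall throughout digestion, dissolve later in alkali, and then stick to the plate. Whatever the enzyme or buffer releases beforehand leaves with the supernatant and washes.

That determines whether your heat step matters. When people profile the liquid from un-pretreated biomass, a few minutes at 95 °C can cost them much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably through precipitation of protein-linked glycans. You pour that liquid away and measure xylan in the residue. Heating has little effect on the profile of untreated solids, so go ahead as planned:

1. Weigh equal amounts of straw into replicate tubes with and without enzyme, and incubate them together.
2. Heat them all at 95 °C for 5 minutes, so that digestion ends at a defined time.
3. Centrifuge, and take a little supernatant for a reducing-sugar assay before discarding the rest. This confirms that the enzyme worked.
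4. Wash every pellet in the same way to remove released sugars, taking care not to lose fine particles.
5. Extract with the same alkali concentration, volume and time throughout, then neutralize and dialyze the extracts.
6. Measure total sugar in each extract. To compare composition, dry equal sugar onto the wells, such as 50 µL at 6 µg/mL, which gives 300 ng of glucose equivalents. To compare how much extractable epitope remains, bring the extracts to equal volumes and use a common dilution.
7. Block, probe and develop the plates as usual, including uncoated wells for background.
8. Compare digested and no-enzyme residues antibody by antibody.

Epitopes that stay strong after digestion are your candidates for resistant xylan, whether the enzyme cannot cut those regions or cannot reach them.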